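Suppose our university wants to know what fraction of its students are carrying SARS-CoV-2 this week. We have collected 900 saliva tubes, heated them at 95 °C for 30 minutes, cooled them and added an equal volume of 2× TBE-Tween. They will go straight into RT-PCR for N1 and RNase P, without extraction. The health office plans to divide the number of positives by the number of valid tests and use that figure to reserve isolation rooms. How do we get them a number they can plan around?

That fraction depends on how you pick up five microliters. Your instinct is to vortex first. But resuspended particles probably carry inhibitors into the well, and they can delay the threshold cycle, Ct, enough to turn positives into negatives. You would reserve too few rooms.

So finish mixing when you add the buffer. Stand the tubes upright at room temperature for at least five minutes. Then transfer 5 µL of upper liquid into 15 µL of master mix, staying clear of the sediment. If you stir it up, wait again.

Can we now trust every negative? No. Some samples still lose the viral signal while RNase P amplifies normally, so tell the office that your count probably runs low. Where you suspect infection, extract RNA or take a swab.

Laboratories disagree about how much settling helps, so check it here. Before heating, spike a few dozen individual negative salivas with inactivated virus at about a million copies per mL. Run each mixed and settled, in replicate, and compare detection rates and Ct values.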